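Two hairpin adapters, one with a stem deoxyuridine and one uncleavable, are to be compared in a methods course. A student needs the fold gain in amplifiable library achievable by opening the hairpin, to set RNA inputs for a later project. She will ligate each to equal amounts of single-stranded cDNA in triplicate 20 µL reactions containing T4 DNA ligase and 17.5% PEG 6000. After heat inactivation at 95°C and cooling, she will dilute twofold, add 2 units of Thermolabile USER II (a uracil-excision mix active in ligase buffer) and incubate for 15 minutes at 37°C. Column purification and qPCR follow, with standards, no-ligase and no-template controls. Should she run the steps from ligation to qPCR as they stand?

The student needs the gain achievable by opening the hairpin, so the comparison must be fair and cleavage must be close to complete. Equal cDNA inputs, triplicates and identical handling support fairness, while the standards and negative controls address quantification and background.

Heating to 95°C will melt the hairpins, but they should refold readily on cooling because their arms are tethered. The thermolabile enzyme is added afterwards, so it escapes the heat, and the inactivated ligase cannot reseal anything. The uncleavable hairpin may open partly during qPCR, but that is a legitimate part of the baseline.

The digestion conditions are harder to clear. Twofold dilution leaves 8.75% PEG 6000, along with denatured ligase and all the unligated adapter, which competes for the enzyme. Activity in ligase buffer does not establish complete cleavage in this mixture. PEG raises viscosity and alters how proteins associate with DNA, and although crowding helps some enzymes, it hinders others. Inhibition is therefore an unmeasured risk, and a 15-minute incubation leaves little room for it.

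Would the controls reveal a shortfall? The standards and blanks would look normal, and the triplicates could agree closely. Only the deoxyuridine arm would lose signal. If full opening gave a tenfold gain, opening half the molecules would give about 5.5-fold, a believable result that would lead her to overestimate the RNA needed later. Removing the PEG first costs one extra column, and the associated losses should largely cancel when both arms are treated alike.

I would therefore change the order before she runs it. She should column-purify both sets of ligations after heat inactivation, digest in the recommended buffer with enough USER II for the adapter input, and then continue with cleanup and qPCR. One denaturing gel of a parallel digest should confirm near-complete cleavage before she uses the ratio to set RNA inputs.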